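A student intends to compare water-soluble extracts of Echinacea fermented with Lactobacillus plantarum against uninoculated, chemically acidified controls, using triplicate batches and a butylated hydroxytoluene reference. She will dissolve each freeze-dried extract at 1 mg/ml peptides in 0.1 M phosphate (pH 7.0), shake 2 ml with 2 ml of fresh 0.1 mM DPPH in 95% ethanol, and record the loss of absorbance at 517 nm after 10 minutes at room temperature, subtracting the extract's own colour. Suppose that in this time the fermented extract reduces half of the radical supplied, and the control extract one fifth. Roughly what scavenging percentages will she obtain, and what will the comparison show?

Let's follow what goes into the tube. After mixing, we have 0.05 mM DPPH and 50 mM phosphate in about 48% ethanol, giving a starting absorbance of roughly 0.55. Could light, air or solvent bleach the radical unaided? They can, but fresh DPPH should lose a few percent at most in ten minutes. Both extracts share that loss, and a buffer-plus-DPPH control read at the same time removes it.

Ethanol can also precipitate plant polysaccharides or phosphate, and haze would hide bleaching. To erase the difference, though, we would need about 0.16 of extra, uncorrected absorbance in the fermented sample alone. That is unlikely when each colour blank contains the same buffer and ethanol.

The phosphate matters too, because DPPH reduction depends on pH. Here both extracts are acidified and then dissolved in the same strong buffer, so residual acid should not appreciably favour either.

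We therefore expect about 50% scavenging for the fermented extract and 20% for the control, with corrected absorbances of roughly 0.28 and 0.44. The comparison will correctly show that, at equal peptide concentration, the fermented extract scavenges about 30 percentage points more, or two and a half times as much radical, in this ten-minute assay.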